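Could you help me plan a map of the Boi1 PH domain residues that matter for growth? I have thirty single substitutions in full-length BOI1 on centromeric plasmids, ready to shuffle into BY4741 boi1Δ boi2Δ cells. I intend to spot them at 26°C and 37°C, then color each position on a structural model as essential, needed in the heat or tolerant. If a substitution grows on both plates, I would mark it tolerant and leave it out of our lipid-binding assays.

Make 35°C your restrictive plate before you color anything. In your background, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. Your two plates would mark such substitutions as tolerated and drop important residues from the binding work.

Shuffle out the wild-type copy at 26°C, recording any substitutions that cannot support growth. Spot identical serial dilutions of the viable mutants and the wild-type BOI1 parent on matched plates at 26°C, 35°C and 37°C. Measure the incubator temperatures and score after two days. A mutant that grows clearly better at 37°C than at 35°C, with the parent healthy at both, shows the reversal.

State on the map that it describes the full-length protein. A point mutant that grows at 37°C in that form fails at both hot temperatures when only the PH domain is expressed, so results don't transfer between constructs.

Color every substitution that grows at 26°C and fails at 35°C as heat-sensitive, whatever it does at 37°C, and include it in the binding assays.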